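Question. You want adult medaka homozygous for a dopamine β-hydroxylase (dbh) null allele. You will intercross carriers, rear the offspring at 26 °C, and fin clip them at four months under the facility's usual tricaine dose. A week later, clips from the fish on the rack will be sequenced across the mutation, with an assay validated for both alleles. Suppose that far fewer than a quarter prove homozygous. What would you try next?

Model answer. Mistyping is the obvious worry, but the assay is known to read both alleles.

The animals are counted only after a treatment whose strength was chosen for ordinary stock. If one genotype tolerates such a treatment badly, it drops out before the count, while its more numerous siblings recover and make the procedure look harmless.

Here the treatment is anesthesia, and only fish still alive a week later are sequenced. Any homozygotes lost in between would lower the ratio, and we might wrongly conclude that medaka need dbh to reach adulthood.

There is a specific reason to suspect this. Zebrafish dbh homozygotes grow up at Mendelian ratios, yet the adults often die after the standard 0.16 mg/ml tricaine and survive 0.08 mg/ml. Ungenotyped zebrafish from such a cross therefore need the half dose from the first animal. That rests on one laboratory's experience and has no known mechanism, so it establishes neither the sensitivity nor a safe dose in medaka.

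I would first sequence the clips of any fish that died, since deaths concentrated in homozygotes would implicate the procedure. Before clipping more, I would agree on a reduced dose with the veterinarian and try it on a few fish, one at a time, cutting only when each is unresponsive but breathing regularly. Each would go straight into fresh water and be rechecked that day and the next morning. I would then genotype them all, living or dead, and compare survival and recovery times by genotype.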